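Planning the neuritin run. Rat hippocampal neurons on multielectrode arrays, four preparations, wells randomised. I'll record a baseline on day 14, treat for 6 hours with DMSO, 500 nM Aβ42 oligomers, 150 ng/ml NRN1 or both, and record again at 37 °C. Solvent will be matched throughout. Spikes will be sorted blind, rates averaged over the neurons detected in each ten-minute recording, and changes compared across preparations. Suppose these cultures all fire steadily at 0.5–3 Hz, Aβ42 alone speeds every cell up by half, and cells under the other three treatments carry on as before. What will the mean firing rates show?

Because you average over detected neurons, the thing to consider is whether treatment changes which cells enter that average. If Aβ42 brought previously silent or barely active cells above the inclusion threshold, their low rates could dilute a real increase. Losing slow cells could likewise create an apparent one.

That requires a sizeable population near the threshold, and your scenario has none. Even a 0.5 Hz neuron produces about 300 spikes in ten minutes, and a 3 Hz neuron about 1,800, comfortably enough for detection and sorting. Whether an electrode picks up a cell then depends mainly on distance and spike amplitude, which a modest change in rate should barely affect. Recording the same wells before and after also accounts for differences in coverage.

Faster firing could cause more overlapping waveforms and missed spikes. However, at a maximum of 4.5 Hz, with spikes lasting a millisecond or two and a few units per electrode, overlaps should affect roughly a few percent at most. Tight synchronous bursts could make that worse, but you have specified steady firing.

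The means should therefore show about a 50% rise from baseline with Aβ42 alone, and essentially no change with DMSO, NRN1 or the combination. A well averaging 1.5 Hz would reach about 2.25 Hz with Aβ42, and unit counts should stay roughly stable. You could fairly read this as NRN1 co-treatment preventing the Aβ42-induced increase in firing.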